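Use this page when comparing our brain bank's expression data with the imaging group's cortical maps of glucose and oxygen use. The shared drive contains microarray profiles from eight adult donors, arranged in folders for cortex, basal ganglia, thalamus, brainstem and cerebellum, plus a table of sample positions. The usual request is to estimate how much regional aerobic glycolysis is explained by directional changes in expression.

The four noncortical folders matter here, because their contrasts can reveal axes that relatively homogeneous cortex defines poorly.

1. Merge all five folders before donor correction, since normalizing each would remove those contrasts.
2. Fit partial least squares against standardized (|x|, y, z) on everything, so the whole brain determines the gene weights.
3. Keep only cortex when projecting scores into the imaging parcels, then regress glycolysis on the components jointly, since each may contribute.
4. Bootstrap the R² gain over cortex-only fitting, because its generality remains uncertain.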